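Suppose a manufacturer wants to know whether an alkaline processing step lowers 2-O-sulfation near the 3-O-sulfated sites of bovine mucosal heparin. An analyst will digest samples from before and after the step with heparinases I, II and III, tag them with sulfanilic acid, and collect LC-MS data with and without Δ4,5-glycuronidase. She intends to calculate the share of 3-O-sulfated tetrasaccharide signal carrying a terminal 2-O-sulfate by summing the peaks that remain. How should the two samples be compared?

**Which feature of her calculation matters most?**
Her numerator counts every tetrasaccharide that outlasts glycuronidase as 2-O-sulfated. A terminal 2-O-sulfate does stop the enzyme, but in tagged bovine mucosal digests most fully N-sulfated, 3-O-sulfated tetrasaccharides with a free 2-OH persist as well. With three heparinases, she should expect around half of the persistent tetrasaccharide peaks to lack that sulfate. Her share would be inflated, and a real loss could be hidden, since a fragment may resist both with and without its 2-O-sulfate. Halving the sum would not repair it, because the peaks differ in size.

**How should she establish which peaks belong in the numerator?**
She should use Δ4,5 2-O-sulfatase on each sample, as follows.

1. Dilute three 100 µL portions of tagged digest equally, three- to fivefold, in 5 mM sodium phosphate at pH 7.0.
2. Add 20 milliunits of sulfatase to one and 20 milliunits of glycuronidase to another, leaving the third untreated.
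3. Hold them at room temperature for 24 hours, then run LC-MS.
4. Confirm activity using the digest's own components. Sulfatase should convert ΔIs-IIsglu, and glycuronidase should eliminate ΔIIs-IIsglu.
5. Score a peak as 2-O-sulfated if sulfatase depletes it and builds up a product 80 Da lighter. That product often joins an existing peak, so compare areas as well as looking for new peaks.
6. Score glycuronidase-cleaved peaks as having a free 2-OH, and those unaffected by both active enzymes as probably having one.

**How does she then answer the manufacturer?**
Using areas from each untreated run, she divides the sum for the sulfatase-sensitive 3-O-sulfated tetrasaccharides by the sum for all 3-O-sulfated tetrasaccharides. This gives a share of signal that can be compared between samples run under identical conditions. She should judge the processing step by the change in that share across replicate digests.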